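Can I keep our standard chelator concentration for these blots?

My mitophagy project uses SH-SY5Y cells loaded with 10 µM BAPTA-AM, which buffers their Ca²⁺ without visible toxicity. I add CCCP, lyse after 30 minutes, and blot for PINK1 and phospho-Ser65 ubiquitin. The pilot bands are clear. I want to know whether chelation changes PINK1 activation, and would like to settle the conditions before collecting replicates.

Yes, keep it. The concentration becomes a concern when the endpoint is the disappearance of mitochondria. Because 10 µM BAPTA-AM can depress autophagy generally, a failure to clear them need not reflect anything particular to mitophagy. For that endpoint, you would compare LC3-II with and without bafilomycin and find a dose that preserves turnover.

Your lysates capture PINK1 activation at 30 minutes. PINK1 accumulates because depolarization stops its normal import and processing, and it then phosphorylates ubiquitin at the mitochondrial surface. Neither event requires autophagosomes or lysosomes, so an autophagy titration would not decide your dose.

Run vehicle and BAPTA-AM, each with and without CCCP, matching DMSO and loading times. Keep exposures in the linear range and normalize both signals to total protein. Within each replicate, subtract the signal without CCCP from the signal with it, then compare that increase between chelator and vehicle. Describe the outcome as the effect of BAPTA-AM on early PINK1 activation, which is what these blots measure.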